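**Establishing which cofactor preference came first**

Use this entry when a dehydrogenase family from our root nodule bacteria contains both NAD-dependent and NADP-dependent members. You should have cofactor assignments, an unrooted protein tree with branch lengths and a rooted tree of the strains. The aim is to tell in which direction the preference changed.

Such families arise through duplication, loss and horizontal transfer, which can obscure the root that determines direction.

1. Apply minimal ancestor deviation rooting, which withstands transfer and tree error, then reconcile to count transfers.
2. Beyond about one transfer per twenty leaves (one per ten for near-perfect trees), keep that root. Even tuned reconciliation does worse, drifting tipward under heavy transfer.
3. Otherwise, take the parsimony root at loss/duplication/transfer costs of 1/2/5, because the customary 1/2/3 misses more.
4. Map cofactor preferences afterward, since a misplaced root can reverse the answer.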